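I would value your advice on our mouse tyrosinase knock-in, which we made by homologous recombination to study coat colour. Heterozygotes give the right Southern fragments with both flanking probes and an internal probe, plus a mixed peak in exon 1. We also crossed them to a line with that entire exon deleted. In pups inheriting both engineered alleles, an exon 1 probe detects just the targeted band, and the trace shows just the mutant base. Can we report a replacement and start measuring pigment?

The usual validation relies on fragment sizes and a mixed peak in heterozygotes, and its weakness is that the untargeted chromosome can conceal a normal copy kept by a large tandem duplication. That matters when every animal examined has a wild-type chromosome. Your pups carrying the deletion have none. Any normal exon 1 in them would have to come from the knock-in chromosome, and you find only mutant sequence. Your reading therefore stands. Report the replacement, show those pups' blot and trace alongside the heterozygote data, and begin the pigment measurements.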